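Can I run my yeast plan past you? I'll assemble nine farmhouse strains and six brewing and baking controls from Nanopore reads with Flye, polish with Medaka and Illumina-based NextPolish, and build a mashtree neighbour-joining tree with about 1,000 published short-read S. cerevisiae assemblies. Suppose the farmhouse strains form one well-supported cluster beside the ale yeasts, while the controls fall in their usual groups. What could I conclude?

Your genomes are long-read assemblies among short-read ones, so my first thought is whether they might cluster by method, since Mash sees every k-mer difference, including errors. But Illumina polishing should leave few errors relative to the differences between lineages, and your six controls went through the same pipeline. If method drove the clustering, they would be pulled together too, yet they land where they belong.

So I'd conclude that these nine farmhouse strains form a distinct, genetically similar group whose closest affinity in this collection is with ale yeasts. That's a sound placement by overall genome similarity, and a good basis for studying their ancestry.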